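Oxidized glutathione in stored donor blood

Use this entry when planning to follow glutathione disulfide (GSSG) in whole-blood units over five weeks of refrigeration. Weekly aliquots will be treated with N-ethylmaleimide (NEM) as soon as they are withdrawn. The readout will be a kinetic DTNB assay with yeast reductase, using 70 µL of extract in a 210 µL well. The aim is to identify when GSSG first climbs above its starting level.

The natural first choice for removing NEM is dichloromethane, but expect it to cost about half the rate, which could obscure a small early rise. Chloroform and ethyl acetate cost more. Those losses are known for neutralized standards and less certain for acidic blood extracts. We use octanol, which costs almost nothing in rate.

1. Lyse the aliquot by tenfold dilution in hypotonic buffer containing about 2 mM NEM. Wait two minutes for reduced glutathione to be trapped.
2. Pellet protein with 5 µL of 60% trichloroacetic acid per 150 µL. This acid hinders cycling much less than perchloric, sulfosalicylic or metaphosphoric acid.
3. Wash 150 µL of supernatant three times with 750 µL of octanol, because residual NEM slows the assay. For each wash, shake for two minutes, spin for 30 seconds and draw off the top layer.
4. Restore the pH by adding the remainder to 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base.
5. So that any slowing affects both alike, prepare each week's standards exactly as you prepare the samples.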